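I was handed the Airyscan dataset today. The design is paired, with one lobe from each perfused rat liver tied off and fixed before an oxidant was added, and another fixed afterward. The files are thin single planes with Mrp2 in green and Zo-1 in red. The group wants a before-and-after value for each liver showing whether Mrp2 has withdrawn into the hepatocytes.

The obvious move is central green over cytoplasmic green. But these planes could cut lumen or microvilli, so darkness there might just be empty space, and pairing won't fix that. I'll drop the center and anchor on equally bright red peaks, which mark in-focus membrane.

Adding both sides, I need green within 0.25 µm of each peak (M), in the following 0.5 µm outward (N), and across 1 µm farther into the cell (F). Withdrawal should reduce M/(N + F). Since the optics are different, I'll verify that with a known positive.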